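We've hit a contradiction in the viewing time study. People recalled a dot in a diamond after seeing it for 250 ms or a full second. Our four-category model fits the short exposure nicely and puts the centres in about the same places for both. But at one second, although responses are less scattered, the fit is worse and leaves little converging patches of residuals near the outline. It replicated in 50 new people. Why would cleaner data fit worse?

My best bet is that the longer look reveals more attractors than your four categories allow. With a second to encode, people can use corners and edges as landmarks, and converging residuals are what missing attractors look like. At 250 ms those are either unused or buried in noise. Less scatter also makes the same misfit more conspicuous, so there is no contradiction. Matching centres don't confirm four, because you imposed that count.

First compare the residual maps in millimetres, since standardised fit measures penalise precise data. Then add Gaussian noise to the one second responses until the scatter matches, and refit. If the patches vanish, noise could be hiding them at 250 ms. Projecting the short exposure residuals onto the one second pattern will show whether they are weakly present.

Moving the four centres to the corners would keep the untested count, so I'd map the attractors directly. At each duration, start about 500 random dots and pass each response to a new person as their target, for about 20 rounds or until the distribution settles. Shared biases accumulate into clusters, which may be elongated and unequal. Count only peaks that survive splitting the chains in half and varying the smoothing, and report counts by duration.

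With your existing data, add local attractors near the outline, tied by symmetry, with strength varying by duration. Fit on the original sample and test on your 50 new people.

The main alternative is that precision improves near the outline, or responses are truncated by it, so compare a model with those features. Either can cluster chains too, so sample densely around the patches. Truncation should mainly push responses inward, whereas attractors also draw them together along the edge. Check individuals too, as pooling different strategies can create patches.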